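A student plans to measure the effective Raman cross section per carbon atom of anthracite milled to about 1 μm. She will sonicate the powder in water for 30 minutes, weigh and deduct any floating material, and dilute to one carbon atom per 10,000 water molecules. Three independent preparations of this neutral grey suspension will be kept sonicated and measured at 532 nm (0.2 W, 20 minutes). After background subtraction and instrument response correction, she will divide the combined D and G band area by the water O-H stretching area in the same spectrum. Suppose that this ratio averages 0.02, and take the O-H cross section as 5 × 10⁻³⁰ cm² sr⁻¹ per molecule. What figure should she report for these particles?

An anthracite particle first spends 30 minutes being sonicated, which separates clumps but leaves its carbon framework essentially intact. If it floats, it is deducted from the carbon count. Otherwise, continued sonication keeps it circulating, so it crosses the laser briefly and repeatedly instead of sitting there for 20 minutes.

During a crossing it absorbs light, raising the possibility that it is altered while being measured. With 0.2 W spread over a spot about 50 μm wide, a rough estimate gives a few tens of degrees of warming, because water removes heat within microseconds. Changing anthracite would take hundreds of degrees. A very tight focus could produce bubbles, but ordinary cuvette illumination should leave the particle unchanged.

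Its neighbours also shade it, so a darker suspension has a smaller probed volume. However, the surrounding water is shaded equally, and that loss cancels in the ratio. Only a difference in attenuation between the carbon bands, near 575 to 580 nm, and the water band, near 650 nm, survives. A neutral grey suspension attenuates these almost equally, leaving an error of probably a few percent.

Within the particle, light penetrates only roughly 0.1 μm, so buried atoms contribute little, and the water reference does not correct for this. The result could therefore be an order of magnitude or more below the cross section of an unshaded atom. That would matter for an intrinsic value, but the effective value for these particles properly includes their self-absorption.

The calculation is 0.02 × 10,000 × 5 × 10⁻³⁰, so she should report about 1 × 10⁻²⁷ cm² sr⁻¹ per carbon atom, described as the effective combined D and G cross section of roughly 1 μm anthracite particles in water at 532 nm.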